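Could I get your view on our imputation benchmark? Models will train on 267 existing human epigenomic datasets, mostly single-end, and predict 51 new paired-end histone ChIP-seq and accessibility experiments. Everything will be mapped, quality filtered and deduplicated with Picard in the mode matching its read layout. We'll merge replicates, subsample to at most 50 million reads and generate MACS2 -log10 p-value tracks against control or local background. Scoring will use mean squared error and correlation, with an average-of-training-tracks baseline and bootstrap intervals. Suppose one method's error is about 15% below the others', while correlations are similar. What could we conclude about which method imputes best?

I find it helpful to follow one fragment from a strong promoter peak. It enters the library alongside many independent fragments, some starting at exactly the same base. If it is sequenced single-end, Picard sees only its start and strand, and discards it as a copy of a neighbour. If it is sequenced paired-end, its other end distinguishes it and it survives. A fragment from sparse background survives either way. So the same molecule has different fates in training and test data, specifically where signal is highest.

Is that large enough to matter? A 300 bp peak can retain at most about 600 single-end reads per library, and losses begin well below that because cut sites are uneven. At tens of millions of reads, strong accessibility and H3K4me3 peaks can readily reach that range, although broad marks should suffer much less. Subsampling afterwards equalises totals without restoring those reads. MACS2 then turns the extra paired-end counts into much larger -log10 p-values, and squared error is dominated by those very peaks.

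A 15% reduction in MSE is only about 8% in root mean squared error, which I think this shift could easily supply. A method that happens to predict taller peaks would win, while one faithfully reproducing the training scale would lose. Similar correlations fit that explanation, because Pearson correlation ignores overall scale. The average baseline inherits the training scale, and bootstrapping preserves the bias.

I would conclude only that this method best matches the test tracks as processed, and I wouldn't yet name a best imputer. I would reprocess all paired-end data as single-end, using one mate at matched read length before deduplication, then regenerate the tracks and rescore by assay. Quantile-normalised scoring would be a useful cross-check. If the lead survives, it supports better imputation, but it could well shrink or reverse.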